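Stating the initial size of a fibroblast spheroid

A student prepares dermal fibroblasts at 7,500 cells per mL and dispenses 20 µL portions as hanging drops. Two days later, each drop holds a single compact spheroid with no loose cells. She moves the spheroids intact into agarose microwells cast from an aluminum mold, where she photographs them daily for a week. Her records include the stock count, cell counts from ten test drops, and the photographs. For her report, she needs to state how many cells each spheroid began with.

The customary estimate takes the cells dispensed as the cells in the new spheroid, and its weakness is the assumption that all of them get there. That assumption can fail when single cells settle through molded agarose wells. Withdrawing the mold may roughen the walls enough to hold back a sizable share for days, leaving the seeded number as only an upper limit.

These spheroids, however, formed in hanging drops. The cells gathered at the bottom of a liquid surface, with no gel wall to pass, and met the agarose only as finished aggregates. The condition of the microwell walls could not have affected how many cells came together. The customary estimate is therefore appropriate, and the student proceeds in four steps.

1. She multiplies concentration by volume to obtain the nominal number. Here, 7,500 cells per mL × 0.020 mL gives 150 cells per drop.
2. She averages the ten test counts to find what the pipette actually delivered. If this differs from 150, the counted mean is the better figure, since stock counts and dilutions carry error.
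3. She calculates the standard deviation of those counts. Random sampling alone gives a spread near the square root of the mean, or about 12 cells here. A much wider spread, or a drift with dispensing order, would point to uneven mixing or pipetting.
4. She reports the nominal 150 cells together with the counted mean, its standard deviation and the number of drops counted. She also states that aggregation took place in hanging drops and that transfer followed on day two.

The delivered mean stands as the starting number, dated to the moment the drops were set out. She has no reason to survey the microwell walls, subtract an allowance for losses or change how the wells are made.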